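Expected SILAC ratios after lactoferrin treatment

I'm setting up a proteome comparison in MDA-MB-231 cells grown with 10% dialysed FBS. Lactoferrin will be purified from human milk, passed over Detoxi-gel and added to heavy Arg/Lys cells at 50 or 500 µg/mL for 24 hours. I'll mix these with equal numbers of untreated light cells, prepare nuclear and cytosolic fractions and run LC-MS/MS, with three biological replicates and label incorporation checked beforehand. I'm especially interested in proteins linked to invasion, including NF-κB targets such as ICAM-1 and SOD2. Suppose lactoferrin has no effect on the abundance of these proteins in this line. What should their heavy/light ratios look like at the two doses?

With equal cell numbers and full incorporation, an unchanged protein contributes equal heavy and light signals, so the question is whether anything besides lactoferrin would shift these targets.

Endotoxin is the main candidate. Lactoferrin binds lipopolysaccharide, milk is not sterile, and ICAM-1 and SOD2 can both be induced through TLR4 and NF-κB. Your Detoxi-gel step addresses this, although some protein-bound endotoxin can escape it. As a rough illustration, a residue of 1 EU per mg would deliver about 0.05 ng/mL at your top dose, and ten times that contamination would give 0.5 ng/mL. Such amounts can matter for monocytes, but MDA-MB-231 cells are much less sensitive and are usually stimulated with hundreds of ng/mL or more. It would probably take heavy contamination and poor removal to produce a clear change in protein abundance. An endotoxin assay with spike recovery would document the batch, but I wouldn't predict induction from this preparation.

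The other consideration is conversion of heavy arginine to proline, which splits the heavy signal of proline-containing peptides and lowers their apparent ratios. This is usually modest at the protein level and would not track lactoferrin dose. You can look for it in your existing incorporation data and supplement with unlabelled proline if it is appreciable.

If lactoferrin has no effect on these proteins, expect heavy/light ratios close to 1, or log2 ratios near zero, at both 50 and 500 µg/mL, with no dose trend. Scatter of roughly 0.8 to 1.25 after normalisation would be unremarkable for well-quantified proteins. This should hold in each fraction where they are reliably detected, provided their distribution between fractions is also unchanged.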